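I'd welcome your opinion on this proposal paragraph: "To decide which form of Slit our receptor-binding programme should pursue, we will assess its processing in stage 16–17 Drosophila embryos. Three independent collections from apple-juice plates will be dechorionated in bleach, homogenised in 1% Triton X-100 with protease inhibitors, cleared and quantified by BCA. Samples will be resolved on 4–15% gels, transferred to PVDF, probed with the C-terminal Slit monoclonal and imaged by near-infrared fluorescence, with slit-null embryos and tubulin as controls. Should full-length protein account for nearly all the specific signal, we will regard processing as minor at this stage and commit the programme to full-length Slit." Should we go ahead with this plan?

Cleavage of Slit yields a large N-terminal fragment, which carries the Robo-binding site, and a smaller C-terminal fragment. The question is whether the blot would represent these fairly alongside the full-length protein.

Bleach can damage proteins, but the vitelline membrane and its waxy coat shield the embryo during brief dechorionation. Proteolysis after homogenisation is restrained by the inhibitors and would generally exaggerate processing. Poor transfer of the large precursor would do the same, so neither readily explains a dominant full-length band. Tubulin runs near the C-terminal fragment, at roughly 50 to 60 kDa, but ordinary two-channel imaging can separate them, and the null lane would expose overlapping signal.

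Triton extraction and clearing matter more, because they select which Slit reaches the gel. Full-length Slit and the N-terminal fragment associate with cell surfaces and extracellular matrix, some of which will be discarded in the pellet. Neither BCA nor tubulin would reveal that loss. Losing full-length protein alone would again overstate cleavage, but a matrix-bound store of N-terminal fragment could also be thrown away.

The antibody would miss that fragment in any case. It reports cleavage only through the C-terminal piece, and although the two pieces are made in equal numbers, they need not persist equally. If the more diffusible C-terminal piece is cleared quickly while its partner remains bound in the tissue, embryos rich in processed, receptor-binding Slit could give an almost entirely full-length signal. Results in embryos differ between labs, with the C-terminal band clear in some and rarely visible in others. The null control establishes specificity but cannot exclude this.

Unequal turnover is plausible rather than certain, but it is a substantial risk on which to commit a programme. Proceed with two changes: add an N-terminal antibody validated against the nulls, and run the SDS-solubilised pellet beside an equivalent share of supernatant. If full-length Slit still dominates across both fractions, the commitment would be reasonably well founded.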